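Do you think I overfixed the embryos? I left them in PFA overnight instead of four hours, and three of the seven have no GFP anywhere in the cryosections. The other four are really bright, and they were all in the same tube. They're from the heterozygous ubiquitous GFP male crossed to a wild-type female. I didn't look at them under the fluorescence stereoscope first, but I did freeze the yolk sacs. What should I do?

Probably not. The three dark embryos most likely didn't inherit the transgene. A heterozygous male crossed to a wild-type female should give about half GFP-positive embryos, so four out of seven is just what you'd expect. Overfixation would have dimmed everything in the tube, and your four bright embryos show that the GFP survived.

To confirm, genotype all seven yolk sacs with your usual GFP PCR. Include DNA from a known carrier, a wild-type control and a water blank, plus an internal control band so a failed extraction isn't mistaken for a negative. The mother is wild type, so any maternal tissue won't give you false positives. If the yolk sacs weren't individually matched to embryos, scrape a few spare sections for DNA, although fixed tissue amplifies less reliably.

If the three are negative, carry on with the bright four and keep the others as littermate controls for autofluorescence. If a dark one does carry the transgene, stain it with anti-GFP beside a bright sibling. Staining would suggest lost fluorescence, while none would point towards silencing or a sample mix-up.

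Next time, a quick look under the fluorescence stereoscope before fixing will sort them. I'd also return to four hours for consistency, since longer fixation can mask some epitopes if you're adding antibodies.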